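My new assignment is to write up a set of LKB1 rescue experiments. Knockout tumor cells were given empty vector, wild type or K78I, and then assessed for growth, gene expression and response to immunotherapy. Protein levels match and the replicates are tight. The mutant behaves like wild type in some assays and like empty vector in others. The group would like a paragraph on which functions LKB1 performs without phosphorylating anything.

I cannot write that paragraph from K78I alone. Despite its kinase-dead reputation, it reportedly has around 10% activity, so whatever it rescues might just need very little phosphorylation. Its failures elsewhere do not prove inactivity, however clean the replicates.

What I need most is D194A, expressed equally and put through the same assays. It is inactive, and I expect knockout-like transcription. Its effect on immunotherapy is less certain, so we must test that directly. Since residual activity may vary with substrate and expression, I will also blot phospho-SIK, using wild-type lysate diluted in knockout lysate to show sensitivity below 10%.

Each phenotype gets its own score, (mutant − empty vector)/(wild type − empty vector). I will argue for kinase independence only where both alleles rescue. K78I alone would suggest a low requirement, and neither would suggest a higher one, provided localization and partner binding are intact.

Meanwhile, my draft will call K78I hypomorphic, list what it restored, and say that the split is consistent with different activity thresholds. Excluding scaffolding must await D194A.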